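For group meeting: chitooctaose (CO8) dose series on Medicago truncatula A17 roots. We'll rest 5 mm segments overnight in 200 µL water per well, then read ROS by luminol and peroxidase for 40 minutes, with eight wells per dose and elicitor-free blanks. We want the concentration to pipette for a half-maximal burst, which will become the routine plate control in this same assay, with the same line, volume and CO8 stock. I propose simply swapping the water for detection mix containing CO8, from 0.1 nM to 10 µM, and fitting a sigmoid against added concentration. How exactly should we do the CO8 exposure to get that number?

The number wanted here is the concentration to pipette for half the maximal burst in this particular assay, so I need to ask whether anything would make that number misleading when it is reused.

Roots release chitinases, which could shorten CO8, and some may also bind to tissue or plastic. The concentration at the receptors could therefore be lower than the concentration added. That would matter for estimating receptor affinity or comparing oligomers. Here, though, the routine control uses the same line, segment size, volume and stock, so those losses are already built into the calibration. Replacing the overnight water also removes much of the accumulated enzyme. I see no need for inhibitors or repeated dosing, which would calibrate a different assay.

CO8 has limited solubility, and its stated concentration may be imperfect, but using the same well-mixed stock carries any constant error through to the control. Wound ROS should largely subside overnight, and the blanks will show any disturbance from changing the liquid. Variation between segments is probably the main nuisance, and eight wells per dose is a reasonable allowance.

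Five orders of magnitude should bracket the response, and the curve itself will show whether it reaches a plateau. Forty minutes should cover the main burst. Because that burst starts within minutes, slow loading could clip the early signal in some wells, but that is ordinary plate handling.

I am fairly confident that the proposal is sound, so I would go ahead as written. Gently replace the water with 200 µL of detection mix containing CO8, using a multichannel pipette, and start reading immediately. Half-log steps from 0.1 nM to 10 µM fill a 96-well plate exactly, with eleven doses and a blank. Fit the blank-subtracted integrated luminescence against log added concentration, and use the midpoint as the nominal EC50 for the routine control.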